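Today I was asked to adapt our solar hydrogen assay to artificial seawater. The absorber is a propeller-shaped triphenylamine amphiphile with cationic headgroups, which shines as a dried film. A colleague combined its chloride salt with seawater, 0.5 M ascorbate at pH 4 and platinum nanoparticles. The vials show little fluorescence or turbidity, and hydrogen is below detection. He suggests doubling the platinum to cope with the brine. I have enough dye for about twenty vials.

Nearly all the anions in these vials are chloride or ascorbate. Their concentration is high, but chloride is poor at assembling cationic amphiphiles, and ascorbate can dissolve them. The faint emission suggests freely moving molecules that shed their energy before reacting. Extra platinum would not remedy that.

I will spend six vials on a sodium iodide series from zero to 50 mM in the complete seawater and donor mixture, extending it if necessary. Iodide is charge-diffuse enough to pair with the headgroups and enter the solid. I am looking for a rise and plateau in fluorescence quantum yield, backed by particles under the microscope. A threshold borrowed from dilute buffer could be far too low.

At the plateau, I will prepare three fresh suspensions by quick addition and three partners with water instead, then purge and illuminate them identically. Fear of poisoning platinum is no reason to omit iodide. None will be annealed, since that can sacrifice most of the rate.

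I have no direct evidence for this dye in brine. Testing the filtrate and recovered particles separately will show whether the activity really belongs to the aggregates.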